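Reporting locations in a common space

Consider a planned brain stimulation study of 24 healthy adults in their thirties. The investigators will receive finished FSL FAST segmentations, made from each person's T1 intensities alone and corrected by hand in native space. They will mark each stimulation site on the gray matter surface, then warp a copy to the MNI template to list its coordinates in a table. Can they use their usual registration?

They can. MNI maps reduce agreement with manual labels when they serve as FAST's starting priors, and part of that error carries into any cohort priors averaged from the output. Both effects require the maps to take part in classifying tissue.

Here the labels are final before the template appears. It supplies only a coordinate system, and warping a copy cannot change the originals. Register each T1 image to MNI space, inspect the alignment, apply the transform to the marked sites, and report the coordinates as usual.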